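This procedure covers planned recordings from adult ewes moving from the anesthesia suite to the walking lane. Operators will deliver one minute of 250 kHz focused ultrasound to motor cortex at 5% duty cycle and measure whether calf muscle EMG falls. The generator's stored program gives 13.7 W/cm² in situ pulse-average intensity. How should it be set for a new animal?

1. Do not begin recording on the stored program. At that intensity, most awake ewes show disturbance such as head shaking, even at 5% duty cycle.
2. Sonicate for about ten seconds and watch her, because tolerance varies between individuals.
3. Reduce the intensity and repeat until she is undisturbed. Expect about 5 W/cm² in situ (free-water intensity × 0.256), but go much lower if she needs it.
4. Save her final setting and use it for her recordings, since motor suppression remains detectable at tolerated doses.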